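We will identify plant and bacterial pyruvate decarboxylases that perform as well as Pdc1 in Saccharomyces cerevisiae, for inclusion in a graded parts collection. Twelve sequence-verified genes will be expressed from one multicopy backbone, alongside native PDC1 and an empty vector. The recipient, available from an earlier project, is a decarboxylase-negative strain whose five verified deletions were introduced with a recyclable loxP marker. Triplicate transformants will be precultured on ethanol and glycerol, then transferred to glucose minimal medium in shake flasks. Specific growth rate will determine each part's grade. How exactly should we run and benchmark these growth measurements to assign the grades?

Does growth on glucose report decarboxylase function? At the low end it should, since a negative strain normally cannot grow in these flasks. At the high end, it does so only until something else becomes limiting. So what sets the ceiling in this host?

Could it be the preculture? Washing and several doublings should remove the effects of leftover ethanol. Plasmid copy number will vary, but a shared backbone and three transformants reduce that concern. The deletions might include THI3, which regulates thiamine synthesis, but standard minimal medium supplies thiamine.

What about the marker recycling? Each round leaves a loxP site behind. Cre can then recombine sites at different loci, causing translocations or loss of other genes. Five deletions give it repeated chances. Does verification exclude this? Not if it only showed that the target genes are gone. Would anyone have noticed a defect? Perhaps not, because this strain is expected to grow poorly anyway.

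Doesn't the PDC1 control cover that? No, it shares the host. If the host caps growth, a mediocre enzyme could tie with Pdc1 and earn the top grade. I can't say this strain is damaged, but the risk is credible enough to test first.

I would therefore add the decarboxylase-positive ancestor, never exposed to Cre, carrying the empty vector. I would wash exponential precultures and inoculate at an optical density near 0.1 in buffered, selective minimal medium with 2 percent glucose. Flasks would be one fifth full and shaken at 30 degrees. After one adaptation passage, I would fit log density over at least six exponential points per transformant.

If the PDC1 strain grows within roughly 10 percent of the ancestor, grade each part by its ratio to PDC1. Call it equivalent only when its confidence interval fits within a preset margin. If PDC1 falls well short, rebuild the host without Cre and repeat that comparison before assigning grades.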